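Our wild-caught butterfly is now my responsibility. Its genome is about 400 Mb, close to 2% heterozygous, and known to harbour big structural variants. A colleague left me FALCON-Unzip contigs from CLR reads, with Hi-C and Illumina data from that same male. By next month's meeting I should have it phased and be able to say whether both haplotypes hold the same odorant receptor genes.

Ordinarily I would accept FALCON-Phase's default placement, but it removes everything outside a haplotig's outermost matches, so receptors on divergent ends could vanish. I'll rewrite the placement coordinates to span each placed haplotig from zero to its last base, leaving its position on the primary unchanged. Since the benefit depends on the genome, I'll check with Merqury that the two phases together retain nearly all the input's heterozygous k-mers. For receptor differences, I'll align unzip-style haplotigs to the phased primary, because copied sequence in pseudohaplotypes conceals hemizygosity. Reads must confirm any absence.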